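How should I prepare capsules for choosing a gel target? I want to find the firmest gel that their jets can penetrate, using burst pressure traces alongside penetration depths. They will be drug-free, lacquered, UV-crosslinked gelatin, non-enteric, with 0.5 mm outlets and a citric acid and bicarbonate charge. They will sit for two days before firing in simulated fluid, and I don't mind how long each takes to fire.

Keep your citric acid as the undried monohydrate. Pre-drying slows the pressure rise in these capsules and cuts burst pressure by more than half, so you would be choosing your gel with underpowered jets.

Protect them during storage by filling and foil-sealing at 15–19% relative humidity. Hold the pouches at room temperature without desiccant, as it makes gelatin brittle. For up to three days, pressure stays about the same, though firing comes later. You can accept that delay, so run the gel series with undried acid packed in dry air.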